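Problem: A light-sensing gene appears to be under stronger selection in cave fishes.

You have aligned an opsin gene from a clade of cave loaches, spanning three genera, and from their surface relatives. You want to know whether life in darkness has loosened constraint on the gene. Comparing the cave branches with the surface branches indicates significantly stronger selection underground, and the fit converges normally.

Three genera are sharing one selection parameter. RELAX fits a single K to all test branches, so one genus can push it above 1 (intensification) while another is significantly relaxed (K < 1). Good convergence cannot exclude this. Test each major cave subclade, including its internal branches, against the same explicitly labelled surface reference, leaving the other cave fishes unlabelled. Correct for multiple tests and compare K estimates, treating nonsignificant results as inconclusive. How often directions conflict is unknown. If yours do, report each subclade and drop the clade-wide claim.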